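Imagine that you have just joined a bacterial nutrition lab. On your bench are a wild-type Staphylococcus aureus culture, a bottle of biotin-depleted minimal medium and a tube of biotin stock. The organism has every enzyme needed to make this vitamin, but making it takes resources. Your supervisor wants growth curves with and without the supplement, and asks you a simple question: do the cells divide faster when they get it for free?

Set the incubator to 30°C before you do anything else. Habit says 37°C, but at that optimum biotin synthesis need not hold growth back, and the advantage can disappear. In cooler cultures, supplied biotin may take about a third off the doubling time. So follow washed, heavily diluted cells with and without 4 nM biotin for about 40 hours. Find the exponential slope of ln(blank-corrected OD) against time, and divide ln2 by it. Not every lab finds this pattern, so check your own strain at both temperatures before you generalise.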